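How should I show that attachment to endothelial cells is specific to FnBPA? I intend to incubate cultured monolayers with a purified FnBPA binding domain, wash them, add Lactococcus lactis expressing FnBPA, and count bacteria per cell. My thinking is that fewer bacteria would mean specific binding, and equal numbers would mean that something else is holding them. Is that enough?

Equal numbers would leave the question open. The related adhesin FnBPB attaches S. aureus to healthy human corneocytes, yet pretreating those cells with its own N2N3 domain does not measurably lower attachment, and clumping has been described. N2N3 from ClfB, which shares the ligand loricrin, does lower it. That knowledge comes from a ClfB-deficient strain with plasmid-expressed FnBPB, so you will have to find out whether your system behaves similarly.

Choose a domain from a different adhesin that binds the same ligand as your FnBPA fragment. Your bacteria should not make that second adhesin, or you might simply be blocking it. Choose a nonbinding control domain too. Test all three domains at 6 µM on one batch of monolayers, with untreated wells and empty-vector bacteria alongside. Count blind, note any clumps, and compare each treatment with the untreated wells.

Keep your FnBPA fragment if it reduces counts without clumps while the control has no effect. If it fails that test, report it as inconclusive and move to the second adhesin's domain, as long as that inhibits and the control does not.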